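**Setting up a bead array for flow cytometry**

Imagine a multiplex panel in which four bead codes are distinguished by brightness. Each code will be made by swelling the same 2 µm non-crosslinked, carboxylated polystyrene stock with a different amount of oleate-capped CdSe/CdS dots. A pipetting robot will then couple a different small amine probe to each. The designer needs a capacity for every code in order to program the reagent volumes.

Measure each code after its dots have been loaded, using a reporter that is attached to the beads and then released for reading. A shared parent stock does not justify a shared capacity. Swelling concentrates these dots at the surface and can take away about two-thirds of small-amine coupling. How that loss depends on dot dose remains unresolved, so one correction factor cannot be assumed to fit all four codes.

Titrating the codes is no substitute. Loading raises the titrated carboxyl count, widening its overestimate of capacity from around threefold to around tenfold. Reading a released reporter reveals the loss and also keeps the beads' differing optical properties out of the measurement.

Carry out the following procedure for every code.

1. Activate a 5 mg portion with an excess of EDC and sulfo-NHS for 1 hour in MES buffer at pH 5.
2. Transfer it to phosphate buffer at pH 8 and react overnight with 0.2 µmol of N-APPA, a small amine containing a pyridyl disulfide.
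3. Wash out all uncoupled reporter.
4. Resuspend in a known volume of 4 mM TCEP and allow 45 minutes for cleavage.
5. Remove the beads by centrifugation and record the blank-corrected absorbance of the supernatant at 343 nm.
6. Calculate capacity in nmol/mg as 10⁶AV/(εlm), where A is absorbance, V is volume in mL, l is path length in cm, m is bead mass in mg, and ε is 8,000 M⁻¹cm⁻¹ for the released 2-thiopyridone.
7. Repeat with more N-APPA to establish saturation, because the standard dose limits the result to 40 nmol/mg.

Enter the four saturated capacities separately in the robot's worklist. For each code, multiply capacity by bead mass and by the desired molar excess, and dispense that amount of probe.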